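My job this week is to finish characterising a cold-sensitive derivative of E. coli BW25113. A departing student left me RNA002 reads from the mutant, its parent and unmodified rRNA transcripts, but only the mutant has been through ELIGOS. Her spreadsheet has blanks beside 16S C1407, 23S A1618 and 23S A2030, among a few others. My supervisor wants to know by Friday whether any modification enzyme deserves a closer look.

I need to analyse the parent exactly as the mutant was analysed, because a blank matters only where the parent gives a call. Counting every blank would implicate healthy enzymes, while discarding all m6A sites could hide a faulty one. I expect the parent to show A2030 but neither A1618 nor C1407. Other groups' results are mixed, so I will let these reads settle that.

I will begin with an odds ratio of 2.5 or more and an adjusted P no greater than 0.00001, tuning on the parent's known sites and scanning roughly five bases each way. Anything thinly covered or blank in both strains goes down as undetermined.

If A2030 is well covered and blank only in the mutant, RlmJ becomes my lead. I will then plot the three error rates. A mutant resembling the transcript supports loss, one resembling the parent suggests a threshold artefact, and one in between suggests partial methylation. If the lead survives, I will propose sequencing rlmJ with its promoter and running SELECT at A2030 with knockout and complemented controls.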